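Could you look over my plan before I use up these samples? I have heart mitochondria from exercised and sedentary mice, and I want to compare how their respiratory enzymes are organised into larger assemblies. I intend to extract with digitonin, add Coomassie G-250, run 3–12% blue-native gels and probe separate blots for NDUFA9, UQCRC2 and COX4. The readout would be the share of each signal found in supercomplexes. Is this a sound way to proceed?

Yes, go ahead with blue-native PAGE. I would switch to high-resolution clear-native gels if you were scoring ATP synthase assembly in dodecyl maltoside extracts, because Coomassie can pull F1 off Fo and mimic incomplete assembly. Your antibodies follow Complexes I, III and IV in digitonin-extracted supercomplexes, which blue-native gels handle well.

Give most of your attention to the digitonin-to-protein ratio, since it governs both extraction and which associations survive. Titrate it on spare mitochondria, then hold it constant for every animal.

Extract on ice, spin out insoluble material and add the dye to the supernatant. Load equal amounts of protein, with both groups represented on each gel, and run in the cold. Transfer to PVDF and collect unsaturated images.

Identify supercomplexes by their position and by comigration of the relevant subunits. For each antibody, divide the supercomplex signal by the total specific signal in that lane. Compare these semi-quantitative fractions between groups, counting each mouse as one replicate.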